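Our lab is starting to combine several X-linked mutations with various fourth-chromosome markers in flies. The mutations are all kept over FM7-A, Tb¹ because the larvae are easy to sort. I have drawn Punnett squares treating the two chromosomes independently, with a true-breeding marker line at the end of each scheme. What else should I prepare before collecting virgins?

Redraw the squares with the balancer in two pieces. It is an X;4 translocation: Ts(1) carries the visible markers, while an unmarked fourth, Ts(4), carries the rDNA and vital X-tip genes. Strike out every balancer male lacking Ts(4), including those homozygous for your fourth-chromosome markers. Any scheme needing such a father will fail, so transfer that mutation to another balancer, such as FM7c, before fixing the marker. Wherever you retain FM7-A, measure yields by sex in a small cross, because neither X nor fourth-chromosome markers need follow textbook proportions.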